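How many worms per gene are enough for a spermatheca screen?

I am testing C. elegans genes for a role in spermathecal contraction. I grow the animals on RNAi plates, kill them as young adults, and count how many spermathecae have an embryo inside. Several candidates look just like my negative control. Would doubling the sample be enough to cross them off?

Best answer: Spend that effort on movies. A knockdown can match controls in your assay yet fail most transits when the worm is held still. Body wall contractions may be helping embryos along, and doubling the sample would leave that help in place. The evidence is limited and the mechanism untested, so check your own candidates. Immobilize live young adults with beads on agarose, and record an early ovulation until exit or for 30 minutes. Compare failures and timings with controls mounted alike. Cross off only genes that pass this test too.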